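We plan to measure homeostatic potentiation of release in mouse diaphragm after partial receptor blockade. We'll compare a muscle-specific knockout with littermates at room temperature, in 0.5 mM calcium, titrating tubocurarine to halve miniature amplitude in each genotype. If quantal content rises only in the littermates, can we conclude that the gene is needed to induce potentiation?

Unequal blockade is the usual objection, but your titration covers it. I'm more concerned that both genotypes face a single, unphysiological setting. Systems with different working ranges can be unequally handicapped by identical conditions. The protease caspase-8, for example, cuts gasdermin E weakly in standard buffer but much better in mild acid, for unknown reasons.

Your equivalent of that buffer is low calcium, which might make a dispensable gene look essential. At fly larval junctions, complete loss of potentiation at 0.3–0.5 mM can disappear at 1.5 mM, even with muscle-only knockdown. The mechanism is unknown, so in mice this is only a suspicion.

Before claiming a requirement, repeat all four groups at physiological calcium, about 1.5–2 mM, under voltage clamp, with magnesium unchanged and contraction blocked. Then apply tubocurarine in low calcium, raise the calcium and record immediately. Full compensation would favour intact induction with calcium-sensitive expression. Failure throughout, while littermates compensate, would support a requirement over that range without identifying the stage.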